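Why do trusted methods fail on fresh material? I've been reading about vessel-tracing software that learns from eye and chick membrane pictures, then turns single thick skin vessels into networks. Their unfamiliar width and texture may be responsible.

I also read that earthworms can go short of water in natural soil moistened by the rule for artificial soil, since finer pores withhold more of it. Each method has its original material built in.

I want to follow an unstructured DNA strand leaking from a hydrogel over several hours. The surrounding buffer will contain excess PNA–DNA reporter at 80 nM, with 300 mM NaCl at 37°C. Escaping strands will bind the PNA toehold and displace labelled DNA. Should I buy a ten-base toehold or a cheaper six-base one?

My reason for considering six comes from another chemistry, so it will forecast that chemistry's performance. The all-DNA plateau is my artificial-soil recipe, or my training set. If I trust it, I could mistake a lagging reporter for slow release from the gel.

For PNA under these conditions, there is no plateau at six. Each base removed from ten can cost up to twofold, and ten only approaches 10⁵ M⁻¹s⁻¹. I'll buy ten and expect a 90% response in about five to sixteen minutes. I'll measure that lag by adding pure strand without gel, and avoid interpreting any faster changes as release kinetics.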